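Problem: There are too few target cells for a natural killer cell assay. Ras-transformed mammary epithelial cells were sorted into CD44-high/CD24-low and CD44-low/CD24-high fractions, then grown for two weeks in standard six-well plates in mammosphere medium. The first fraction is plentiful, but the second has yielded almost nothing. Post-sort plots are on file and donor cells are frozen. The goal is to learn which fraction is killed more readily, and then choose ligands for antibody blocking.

Sort again to over 99.5% purity and expand both targets attached in DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both phenotypes can persist for around a month this way.

Replacing only the failed culture is insufficient. On plastic, mammosphere medium fails to sustain non-stem cells and also lets stem-like cells produce CD24-high epithelial offspring within two weeks. The thriving wells are therefore probably mixed, which could mask differences in killing and point to the wrong ligands.

Passage each fraction according to its growth. Compare CD44/CD24 with parental cells weekly and on the day of co-culture. Verify that stem-like targets are mesenchymal, express vimentin, lack cytokeratin 14 and re-form spheres after dissociation. Select ligands only from targets that pass.

Supporting evidence is limited, and not every laboratory sees this pattern. Before thawing donor cells, confirm survival, markers and appearance in both fractions after 14 days in the new medium.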